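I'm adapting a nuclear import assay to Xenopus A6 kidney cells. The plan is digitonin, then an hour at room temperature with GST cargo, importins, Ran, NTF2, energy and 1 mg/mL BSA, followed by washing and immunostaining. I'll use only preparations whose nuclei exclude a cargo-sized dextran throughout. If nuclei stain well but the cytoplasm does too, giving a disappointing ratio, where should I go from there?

Most people would suspect that digitonin had punctured the nuclei, but your dextran criterion excludes that.

I would look instead at the mass of insoluble material bathed in your protein solution. Finely divided solids present countless charged and oily patches, which together can keep a protein from rinsing away. People who sample salmon mucus with cotton recover too little of certain immune proteins, probably for this reason. They measure the liquid and see a deficit. You measure the solid, so you would see excess cytoplasmic stain and might wrongly rate these cells as poor importers.

In digitonin-treated human cells, cargo adheres to cytoplasmic remnants, and adding 0.01% Triton X-100 during transport can lessen this without stopping accumulation or admitting antibodies to nuclei. It has a small edge over 1% BSA, which is ten times your present dose. Whether frog cells respond alike needs testing.

Run unblocked, 1% BSA and 0.01% Triton coverslips side by side, with identical processing. If sticking is responsible, an effective blocker should dim the cytoplasm and leave nuclei bright. Repeat your dextran test in each condition, and check exclusion of an antibody that recognises a frog intranuclear protein, with 0.25% Triton as the positive control. Keep the trace detergent if it is cleanest and passes both.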